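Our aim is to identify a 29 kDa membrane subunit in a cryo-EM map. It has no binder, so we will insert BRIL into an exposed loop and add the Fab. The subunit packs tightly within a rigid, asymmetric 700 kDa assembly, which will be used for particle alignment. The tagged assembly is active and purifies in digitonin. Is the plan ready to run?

Review: Attaching a bulky marker to a little membrane protein raises the question of movement between them. When the marker steers the averaging, that movement is transferred to the target as blur. This probably limits some isolated BRIL fusions, for which a relative's grafted loop, its nanobody and a universal Fab can give finer maps.

That loss requires the marker to be doing the steering. Here the large assembly determines each orientation and holds the subunit firmly. A wagging BRIL would smear its own density and the Fab's, leaving the subunit intact in the map. Proceed as written, refine on the assembly, and identify the subunit by the extra density emerging from its loop.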